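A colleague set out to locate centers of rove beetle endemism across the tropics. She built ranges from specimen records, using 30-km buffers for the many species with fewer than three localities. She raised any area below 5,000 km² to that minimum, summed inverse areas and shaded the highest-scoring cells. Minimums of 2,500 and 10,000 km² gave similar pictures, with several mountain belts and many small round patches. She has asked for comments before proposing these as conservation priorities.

The round patches should not be proposed yet. A beetle collected once usually lives well beyond its buffer, and inverse area piles its weight onto the collecting site. Even with the 5,000 km² minimum, it counts thirty times as much as a species covering 150,000 km². The three maps may agree simply because all three minimums are far too small. I recommend this revision.

1. Retain every species, but replace the minimum with w = 1/(A + c), where A is range area. Start at c = 60,000 km², about twenty times a buffer's area. This is the change that matters most, because it damps weights across the sizes those ranges could really be. The thirtyfold advantage shrinks to a little over three, while very widespread species still count for little.

2. Add the weights within equal-area cells and define centers consistently, say as the highest-scoring 10% of land.

3. Lay out maps for c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². The suggested start was picked by eye, without validation against true ranges, so this comparison is necessary.

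4. Adopt the smallest value at which the round patches mostly disappear but compact, well-documented centers remain. Too much damping loses these too and tends toward a species count. State which centers depend on c.

5. Compare the result with smoothed record density. To estimate the leftover bias, fit a random forest of log rarity on record density, climate, elevation, biogeographic realm and the rarity of better-known groups, tuning it by spatial cross-validation. Predict again with density at its maximum everywhere. A substantial share of center area may drop out even after damping.

Any centers that appear only in that prediction should be listed as places to survey.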